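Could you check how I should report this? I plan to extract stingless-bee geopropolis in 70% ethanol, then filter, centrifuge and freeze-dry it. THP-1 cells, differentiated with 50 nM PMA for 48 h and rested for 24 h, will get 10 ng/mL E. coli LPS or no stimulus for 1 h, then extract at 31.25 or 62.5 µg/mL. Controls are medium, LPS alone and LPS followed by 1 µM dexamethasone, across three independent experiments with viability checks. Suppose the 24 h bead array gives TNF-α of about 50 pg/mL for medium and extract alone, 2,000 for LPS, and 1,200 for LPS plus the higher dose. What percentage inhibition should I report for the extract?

The calculation compares the LPS-induced rise in TNF-α with and without extract. LPS adds 2,000 − 50 = 1,950 pg/mL above medium, whereas with extract present it adds 1,200 − 50 = 1,150 pg/mL above extract alone. The difference is 800 pg/mL.

Hive material could carry bacterial endotoxin through the extraction and stimulate the cells itself. At 62.5 µg/mL of extract, rivalling the 10 ng/mL LPS dose would take about 160 ng of endotoxin per mg. These cells typically respond to roughly a hundredth of that LPS dose, yet extract alone leaves TNF-α at 50 pg/mL. An extract that removes only about two-fifths of the LPS response is unlikely to conceal a substantial stimulus completely, so contamination does not plausibly distort the figure.

Timing also deserves a check, because TNF-α is an early product and anything released before the extract arrives cannot be inhibited. However, transcription, translation and shedding take up much of the first hour, and most release follows over the next several hours. If roughly 5 to 10% of the induced total, or 100 to 200 pg/mL, were already out, inhibition of the remaining release would be about 43 to 46%. That shift is small, and the 24 h measurement remains a valid description of treatment after stimulation.

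Cell loss could mimic inhibition, but explaining the whole decrease would require losing about 40% of the producing cells, which the planned viability checks should readily reveal.

Provided viability is maintained, the figure to report is 100 × 800/1,950, or about 41% inhibition of LPS-induced TNF-α accumulation at 24 h, with 62.5 µg/mL extract added 1 h after LPS. It should be calculated within each experiment and given as the mean and spread of the three, alongside dexamethasone. Omitting baseline subtraction gives 40%, so the formula should be stated.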